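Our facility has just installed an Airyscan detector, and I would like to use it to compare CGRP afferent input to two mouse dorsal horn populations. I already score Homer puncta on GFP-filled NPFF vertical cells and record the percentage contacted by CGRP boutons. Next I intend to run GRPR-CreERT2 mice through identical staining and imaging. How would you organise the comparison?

Your second population is GRPR neurons, and many of their excitatory synapses stain very poorly for Homer. NPFF cells reportedly stain clearly, so identical processing could compare most synapses on one population with a selected subset on the other. That could shift the CGRP percentage either way. Sharper optics cannot supply missing label, and neither bright adjacent puncta nor normal Homer1 mRNA excludes the problem, since GRPR cells show it despite both.

1. Label their synapses with Cre-dependent PSD95-tagRFP alongside the fill. Each 300 nl should contain about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP. Ideally, treat the NPFF mice likewise. Otherwise, verify that their spines consistently show Homer.
2. Infuse the lumbar cord at 30–40 nl/min, 400 µm lateral and 300 µm deep. Give CreERT2 animals tamoxifen four to five days later, and perfuse with 4% formaldehyde about 18 days after surgery.
3. Stain 60 µm sections for GFP and CGRP without using red fluorophores. Add Homer to some, so you can score the proportion of tagged sites it misses.
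4. Take Airyscan stacks using the 63×/1.4 objective and 0.3–0.5 µm spacing.
5. Switch off the CGRP display and choose spine and shaft puncta on doubly expressing dendrites. In crowded fields, pick one per 3 µm square by a fixed rule. Gather at least 100 per region, from several regions and sections in each animal.
6. Restore CGRP and divide contacted puncta by those chosen. If you sampled only its plexus, say so, or multiply by each population's share of puncta within it.
7. Make sure most spines are tagged, puncta face glutamatergic terminals, and spine density resembles that with GFP alone. These precautions matter because excess PSD95 can modify synapses and is not known to label them all.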